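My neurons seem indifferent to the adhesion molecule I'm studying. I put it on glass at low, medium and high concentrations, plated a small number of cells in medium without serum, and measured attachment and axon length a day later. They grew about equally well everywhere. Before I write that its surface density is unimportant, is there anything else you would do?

Yes, remove their other footholds. Even under your conditions, glass can sustain enough growth to obscure a coating, apparently through proteins the cells release. Labs disagree on how general this is, so test bare glass yourself.

Then use hexagonal gold nanodot arrays, passivating between dots with polyethylene glycol (PEG). Anchor the ectodomain by a membrane-proximal His tag to nickel-loaded thiol-nitrilotriacetic acid on the gold. Vary spacing d from about 30 to 140 nm, giving 1.155 × 10⁶/d² molecules/µm² at one per dot. Trust the curve only if PEG alone stays cell-free throughout.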